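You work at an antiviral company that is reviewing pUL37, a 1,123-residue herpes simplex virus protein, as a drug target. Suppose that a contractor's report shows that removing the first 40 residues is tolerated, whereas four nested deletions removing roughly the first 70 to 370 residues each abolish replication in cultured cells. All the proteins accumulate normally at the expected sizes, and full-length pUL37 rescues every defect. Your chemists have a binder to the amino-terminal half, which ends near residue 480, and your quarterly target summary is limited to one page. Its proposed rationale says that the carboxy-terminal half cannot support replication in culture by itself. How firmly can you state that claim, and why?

It helps to picture the protein that each construct actually makes. Removing 40 residues leaves something that works. Removing about 70 to 370 leaves the whole carboxy-terminal half, still attached to between roughly 410 and 110 residues of the amino-terminal half. None of the constructs begins near residue 480, so the fragment named in your claim was never tested.

Now follow those proteins through the cell. They accumulate normally at the expected sizes, which makes poor expression and degradation unlikely explanations. Full-length pUL37 rescues each defect, so an unrelated fault elsewhere in the virus is also unlikely. The deletions really do cause the failure. However, a band of the right size does not tell you whether a protein folds properly, reaches the site of virus assembly or binds its partners.

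The tempting step is to say that if losing 370 residues is fatal, losing 480 must be too. That holds if the deletions simply remove an essential function. But cutting into a folded region can leave a remnant with exposed sticky surfaces, which may trap or obstruct the rest of the molecule. Removing the whole region cleanly could then restore activity. All four deletions could share this defect, so their agreement is weaker evidence than it seems. Rescue does not exclude it either, because a remnant can disable its own molecule without harming a normal copy.

This matters for your chemists because the claim implies that their binder targets an indispensable region. That may be true, but the report cannot distinguish an essential half from a dispensable half that causes harm when broken.

State the claim only as an untested hypothesis. Write: "Deletions of roughly 70 to 370 amino-terminal residues abolish replication in culture; whether the carboxy-terminal half alone suffices has not been tested." I am confident the data support no more, because every failing construct retains a partial amino-terminal region that might itself disable the protein.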